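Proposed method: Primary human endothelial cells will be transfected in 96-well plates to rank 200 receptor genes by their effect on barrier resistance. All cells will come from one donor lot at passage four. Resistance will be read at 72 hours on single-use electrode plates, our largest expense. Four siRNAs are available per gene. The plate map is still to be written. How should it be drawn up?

Reviewer's comments: Donor variation, the customary concern with primary cells, won't disturb comparisons within a single lot.

More consequential is that several reagents feed one score, and every reading is expensive. Each reagent leaves its own unwanted signature, however often it is retested. Combining reagents probably makes those signatures fainter while keeping the effect they have in common.

An siRNA may loosen junctions through an unintended transcript. Giving each its own electrode to average this away takes 800 wells per replicate, and could use up the plates needed to expose false hits. In HeLa imaging screens, pools can rank genes as reproducibly as averaged singles with a quarter of the wells. Results elsewhere are mixed, so treat that as a possibility to test in your cells.

1. Run a subset as pools and as singles, with equal replication.
2. Correlate both with averaged independent siRNAs from another vendor, bootstrapping over genes.
3. Unless singles are clearly superior, pool each gene's four equally, at the total dose used for one, such as 20 nM.
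4. Run two independent replicates, normalize within plates and rank the means.
5. Devote leftover electrodes to different sequences against the top genes.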